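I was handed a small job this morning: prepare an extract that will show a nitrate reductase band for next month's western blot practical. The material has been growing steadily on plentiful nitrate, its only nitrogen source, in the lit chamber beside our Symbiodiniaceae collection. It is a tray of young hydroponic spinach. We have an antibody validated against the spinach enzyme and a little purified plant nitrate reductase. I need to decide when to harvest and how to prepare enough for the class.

Harvesting healthy leaves a few hours into the light period, straight from their usual nitrate supply, is what matters most. That is when I expect plenty of enzyme.

I would plan differently for the algae next door. Symbiodiniaceae maintained on nitrate can give little or no band even while using it. For them, I would withhold nitrogen for about four days, restore nitrate in the light, and collect at three and six hours. My material is spinach, though, and illuminated, nitrate-fed leaves are a standard source of this protein. Starvation would only add work, so the feeding schedule stays as it is.

My steps will be these.

1. I will cut young, expanded leaves from several plants and freeze them immediately in liquid nitrogen.
2. I will grind them frozen and extract in cold buffer with protease inhibitors, because the enzyme is easily degraded.
3. I will clear the extract in a chilled centrifuge, measure its protein concentration, and promptly heat it in reducing SDS sample buffer.
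4. I will run a dilution series beside a size marker and the purified enzyme, then check the transfer with a total protein stain.
5. I will block the membrane, apply the primary and secondary antibodies at their recommended dilutions, and look for a band at roughly 100 to 115 kDa.
6. I will choose a loading that gives a clear, unsaturated band and store single-use aliquots at −80 °C, with spares for each bench.

If the purified enzyme gives no signal, I will troubleshoot the blot. If it works and the leaf lanes are blank, I will check extraction, degradation and loading. The handout should also say that the band shows the presence of protein, since the antibody detects inactive enzyme too. I can harvest tomorrow morning.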